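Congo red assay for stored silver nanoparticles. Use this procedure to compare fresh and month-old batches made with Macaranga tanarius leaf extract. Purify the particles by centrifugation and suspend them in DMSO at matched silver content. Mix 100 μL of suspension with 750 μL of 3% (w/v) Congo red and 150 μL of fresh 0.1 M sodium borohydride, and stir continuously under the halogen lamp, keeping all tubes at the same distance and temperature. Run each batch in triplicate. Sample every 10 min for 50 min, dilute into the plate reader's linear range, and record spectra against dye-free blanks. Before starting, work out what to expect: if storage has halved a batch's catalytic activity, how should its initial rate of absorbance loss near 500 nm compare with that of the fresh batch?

Let's first count what is in the tube. Congo red at 3% is about 43 mM, so we have roughly 32 µmol of dye and 15 µmol of borohydride. Cleaving both azo bonds takes eight electrons, which is all one borohydride can supply. We can therefore fully reduce at most about half the dye, and less after hydrolysis. That limits the final bleaching, but both batches start with identical reactant concentrations, so their initial rates should still follow catalytic activity.

Could depletion distort our first reading? With roughly first-order consumption, if the fresh batch used half its borohydride in ten minutes, a true rate ratio of 0.5 would read as about 0.6. We would lose most of the contrast only if the reaction were nearly finished by then, which an early plateau would reveal.

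We should also consider colour loss without catalysis. A background equal to a tenth of the fresh catalytic rate would shift our ratio only to about 0.55. Borohydride alone reduces Congo red slowly, the lamp barely penetrates such concentrated dye, and the particles can adsorb little of so large an amount, so this is unlikely to matter much.

We should expect the stored batch to lose absorbance at about half the fresh batch's initial rate. We take the slope from the early linear portion, sampling sooner if it has already bent by ten minutes. Both tubes will stay red, so we should compare those slopes and not their final bleaching.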